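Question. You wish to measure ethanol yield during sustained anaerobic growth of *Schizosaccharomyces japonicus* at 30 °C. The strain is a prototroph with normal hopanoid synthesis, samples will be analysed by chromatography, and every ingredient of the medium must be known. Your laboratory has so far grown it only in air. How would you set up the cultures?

Model answer. Although yeasts generally need sterols supplied under anoxia, this strain's hopanoids take their place.

The harder matter is that the medium must be chosen on outside evidence. A published success shows that a method can work, without revealing every condition it needs. Edinburgh Minimal Medium (EMM), the natural choice, can give roughly aerobic rates without oxygen at 37 °C, but results vary among laboratories for unknown reasons. Adopted untested, it might give an ethanol yield that really describes stalled cells.

Test EMM in your own chamber at 30 °C. From an aerobic overnight, grow an anaerobic preculture in the same medium to the end of exponential phase, then inoculate the flasks to be measured. Include anaerobic yeast extract with supplements as a positive control, aerobic flasks of each medium, and *S. pombe* as the anaerobic negative control.

Keep EMM if growth is sustained. If it fails only without oxygen and the controls behave, use yeast nitrogen base without amino acids, adding 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine, and 75 mg/l each of uracil, histidine and leucine. Even a prototroph should receive this full tested recipe.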